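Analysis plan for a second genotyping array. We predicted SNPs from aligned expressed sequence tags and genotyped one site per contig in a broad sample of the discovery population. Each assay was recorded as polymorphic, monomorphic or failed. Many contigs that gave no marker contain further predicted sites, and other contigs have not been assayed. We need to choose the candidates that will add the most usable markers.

We will fill the array from untried and previously failed contigs at equal priority, avoiding the failed oligo sites. Monomorphic contigs will come last, whatever their design scores. Pooling all unsuccessful contigs would hide a difference: failure is probably local to the assay, whereas a monomorphic call casts doubt on the reads behind neighbouring predictions. We provisionally expect our first array's yield from the preferred groups and about two-thirds of it from monomorphic contigs. Because evidence for that ratio is limited, we will report markers per assay by group, with binomial confidence intervals.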